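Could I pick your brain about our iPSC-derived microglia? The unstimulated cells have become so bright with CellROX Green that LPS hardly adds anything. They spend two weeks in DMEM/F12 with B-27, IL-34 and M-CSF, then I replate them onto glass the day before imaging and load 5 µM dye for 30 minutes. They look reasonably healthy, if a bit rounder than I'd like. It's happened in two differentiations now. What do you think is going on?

My best bet is replating stress, since a day on glass can leave microglia rounded and activated. Let them settle for three to five days on fibronectin, or finish differentiation in polymer imaging dishes.

The dye may also be saturating or photo-oxidising. Try 1 to 2.5 µM, focus in brightfield and minimise exposure. Check your B-27 too, because using the antioxidant-free version, or withdrawing it for imaging, can raise baseline ROS.

Next time, compare overnight and rested cells with and without LPS (100 ng/mL, 4 and 24 hours). Include unstained wells for autofluorescence and menadione (100 µM, one hour). If resting lowers the baseline, replating was responsible. If menadione adds nothing, suspect saturation. If only menadione works, check the LPS response by TNF ELISA and try IFN-γ priming.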